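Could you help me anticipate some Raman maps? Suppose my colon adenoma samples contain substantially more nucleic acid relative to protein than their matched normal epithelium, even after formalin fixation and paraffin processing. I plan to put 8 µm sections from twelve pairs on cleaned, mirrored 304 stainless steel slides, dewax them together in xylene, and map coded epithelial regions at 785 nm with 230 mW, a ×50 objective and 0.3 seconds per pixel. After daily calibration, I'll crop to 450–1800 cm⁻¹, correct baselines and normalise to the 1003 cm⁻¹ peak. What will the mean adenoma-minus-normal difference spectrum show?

I picture a stretch of nucleic acid in one of these sections. It has been cross-linked among proteins, dehydrated and embedded, and the adenoma's excess has survived all that. Xylene now removes the wax and remaining lipid, but nucleic acid is insoluble in it and stays put through drying and waiting. Some wax might linger nearby, giving sharp bands near 1063, 1133, 1296 and 1440 cm⁻¹. Dewaxing together should limit the differences, and any residue would miss the most useful nucleic acid band, near 782 cm⁻¹.

Next the laser arrives, passes the molecule and strikes the steel. Could the slide drown out its signal? Bulk metal has essentially no sharp Raman spectrum, and the passive oxide is only a few nanometres thick, against micrometres of tissue. Any weak, smooth background should be removed by baseline correction. The mirror actually helps by sending light back through the section and returning more scattered photons, a gain that normalisation largely cancels.

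The molecule then sits under 230 mW for 0.3 seconds. That is substantial power, and the steel absorbs some, so a very tight spot could scorch tissue, whereas a line or broadened focus is much gentler. However, dewaxed, unpigmented tissue absorbs little at 785 nm, the metal conducts heat away, and erasing the ring vibrations would take chemical destruction beyond mere denaturation. I expect the bases to survive, and repeating one spectrum on the first section would reveal any burning.

I therefore expect positive nucleic acid features in the adenoma-minus-normal spectrum, clearest at about 780–785 cm⁻¹, with others near 725, 1090–1100, 1335, 1485 and 1575 cm⁻¹. The difference at 1003 cm⁻¹ will be about zero by construction, and other protein bands should largely cancel. Those positive peaks will reflect the higher ratio of nucleic acid to protein in the adenomas.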